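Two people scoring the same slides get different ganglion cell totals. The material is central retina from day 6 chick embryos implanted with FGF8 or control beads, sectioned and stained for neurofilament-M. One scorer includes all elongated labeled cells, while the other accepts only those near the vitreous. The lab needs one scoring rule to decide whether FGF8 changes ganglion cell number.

**Cause.** Young retinal neurons of all classes switch on neurofilament-M and the RA4 antigen for a time. Both scorers are therefore counting mixtures, since even the vitreal zone receives migrating amacrine and horizontal precursors. The surplus is probably substantial, although it has not been measured.

**Remedy.** Stain fresh sections with mouse anti-Hu C/D (1:100), rabbit anti-Prox1 (1:5,000), an antibody to choline acetyltransferase (ChAT), and DAPI. In thin confocal planes, accept any nucleated Hu C/D-positive cell lacking Prox1 and ChAT, wherever it lies. Islet1 also works, provided you keep to one marker. Retain ChAT with either, because early cholinergic amacrine cells have Islet1, lack Prox1 and may express Hu C/D. Compare embryos of equal Hamburger–Hamilton stage at one location 50–600 µm from the optic nerve head.

**Confirmation.** Under both bead conditions, accepted cells should be AP2α-negative, and Hu C/D should mostly overlap with Islet1.

**If you collect older eyes.** From day 7, both markers spread to other neurons. Validate Brn3a instead, allowing that it may overlook some ganglion cells.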